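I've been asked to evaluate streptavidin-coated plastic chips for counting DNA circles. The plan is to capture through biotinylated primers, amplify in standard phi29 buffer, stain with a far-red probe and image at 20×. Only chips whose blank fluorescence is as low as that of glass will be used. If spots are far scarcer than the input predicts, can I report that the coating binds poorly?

Autofluorescence is the obvious concern with plastic, but the blank screening removes it. What bothers me is inferring how much bound from how many tethered chains I can see. Chains that flatten as they grow, probably through adhesion, become dim and patchy and escape counting.

That happens to rolling circle products on streptavidin glass in standard buffer. On plastic I can only suspect it, but it could make me reject a good coating.

On glass, 15% PEG 4000 during amplification gives about one bright, round spot per captured circle, far outperforming compaction oligonucleotides. That optimum may not transfer, so I'll compare 0, 10, 15 and 20% for count, brightness and roundness. I'll judge binding separately, as input minus unbound circles by digital PCR, and see which PEG level brings spots per captured circle nearest to one.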